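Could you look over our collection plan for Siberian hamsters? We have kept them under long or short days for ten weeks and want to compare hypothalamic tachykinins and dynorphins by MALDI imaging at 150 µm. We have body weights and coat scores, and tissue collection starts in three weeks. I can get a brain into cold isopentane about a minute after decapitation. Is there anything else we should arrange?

Yes, arrange a conductive heat stabilizer. Even at your speed, freezing leaves peptidases functional, and their activity could obscure a seasonal difference.

Preheat to 95 °C. Load each brain whole and unfrozen, evacuate the holder, and begin the structure-preserving fresh-tissue cycle at a consistent time within that first minute. Let it finish, then freeze and store at −80 °C. Mild distortion should be tolerable at 150 µm.

I am extrapolating from rats, so first check in spare hamsters that heating increases intact peptides and decreases their fragments relative to freezing alone.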